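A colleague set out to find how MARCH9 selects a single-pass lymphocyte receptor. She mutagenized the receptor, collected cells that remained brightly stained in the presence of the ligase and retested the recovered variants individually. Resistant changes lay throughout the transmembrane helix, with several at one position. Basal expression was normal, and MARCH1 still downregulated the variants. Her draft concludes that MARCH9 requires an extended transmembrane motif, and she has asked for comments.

The controls establish that the resistance is real and ligase-specific. They leave open whether any native residue is required. A helix that merely has to be permissive can be spoiled by many different substitutions, including several at one site. Changes in tilt or oligomerization might do this, although those explanations are unproven.

The missing experiment is a complete replacement. She should substitute an equal length of polyvaline for the hydrophobic segment while keeping the anchoring residues, juxtamembrane regions and tail lysines. After confirming comparable surface staining, she should measure its downregulation alongside wild type and a resistant tail truncation.

If MARCH9 still removes it normally, the replaced side chains are dispensable and the proposed motif should be withdrawn. A polyleucine version would check any positions that were already valine. If it resists MARCH9 but responds to MARCH1, her case for a requirement becomes much stronger, and she can try restoring candidate residues.

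How often point mutants mislead in this way is unknown, so either outcome is possible. For now, the draft should say, "These substitutions are incompatible with downregulation by MARCH9."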